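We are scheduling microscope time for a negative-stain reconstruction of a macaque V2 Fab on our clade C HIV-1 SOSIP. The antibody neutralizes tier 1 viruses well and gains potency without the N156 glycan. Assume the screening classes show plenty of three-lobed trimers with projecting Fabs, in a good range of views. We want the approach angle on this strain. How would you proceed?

Go ahead with the sample you screen. A change of Env is useful when a V2 Fab turns up only on separated protomers while the trimers remain bare. In that situation, stabilized CH505.N156Q SOSIP can provide an intact complex, and your antibody's neutralization profile would make it a sensible choice.

Your classes, however, would already show abundant Fab on assembled trimers of the strain you care about. The profile alone gives no reason to replace that material, and a different Env would take you further from your question.

Keep the incubation and staining conditions used for screening. Collect a full dataset, remove debris and any stray protomers by 2D classification, and separate Fab occupancies in 3D. Start without imposed symmetry so that partly occupied trimers are not averaged into fully occupied ones. Refine the best class, dock Env and Fab models, and measure the Fab's long axis against the trimer axis.

Book the session for your current clade C complex.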